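Anyone testing antibiotics would assume that a drug circulating in a mouse reaches a bit of infected catheter under its skin. But tissue plugs the tube, probably sheltering the bacteria, and a useful drug can look useless. Splitting the tube beforehand gives a fairer test. Notice that the apparatus itself can produce a negative result.

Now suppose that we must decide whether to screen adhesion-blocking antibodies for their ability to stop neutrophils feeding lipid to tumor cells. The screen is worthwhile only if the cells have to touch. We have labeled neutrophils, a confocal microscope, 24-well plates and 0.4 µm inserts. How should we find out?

Any partition between a source and its target can block more than you intended, and failed delivery then passes for biology. Our lipid corresponds to the antibiotic, and the insert to the plugged tube. Large vesicles or budded droplets may never get through, so we could launch a whole screen on a false contact requirement.

You can't split an insert without mixing the cells, so pair it with conditioned medium, which can reveal transfer that inserts miss. Culture washed donors for 24 hours, spin at 300 × g for five minutes, and confirm that no cells remain. Give recipients 500 µL, unfiltered, including any floating lipid. If only those recipients light up, reconsider the screen and look for a large carrier.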